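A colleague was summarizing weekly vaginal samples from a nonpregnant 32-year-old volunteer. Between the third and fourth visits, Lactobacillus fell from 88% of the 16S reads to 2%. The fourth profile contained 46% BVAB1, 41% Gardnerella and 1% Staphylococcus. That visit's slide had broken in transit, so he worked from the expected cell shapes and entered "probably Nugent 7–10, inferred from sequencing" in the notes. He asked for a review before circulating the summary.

The entry is sound. Losing Lactobacillus reads does not reliably raise the score when Staphylococcus or Enterococcus takes over, as those communities most often remain at 0–3. In this volunteer, however, the replacements were BVAB1 and Gardnerella, with Staphylococcus barely present. Their curved and small rods earn points on top of those for depleted lactobacilli, so the usual reasoning supports a high category. He can circulate the summary as written, keeping the note that the category was inferred.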